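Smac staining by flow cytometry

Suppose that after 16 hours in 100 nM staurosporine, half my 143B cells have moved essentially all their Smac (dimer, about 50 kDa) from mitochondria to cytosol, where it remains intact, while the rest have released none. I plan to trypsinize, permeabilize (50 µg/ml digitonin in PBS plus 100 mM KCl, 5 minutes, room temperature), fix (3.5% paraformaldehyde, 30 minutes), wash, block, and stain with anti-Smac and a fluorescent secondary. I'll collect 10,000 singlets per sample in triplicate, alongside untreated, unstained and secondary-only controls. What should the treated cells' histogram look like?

Both halves contain the same total Smac, so I need the released protein to leave before fixation. Could a 50 kDa dimer stay trapped? Digitonin lesions pass larger proteins such as lactate dehydrogenase, and five minutes should let most of it escape. Some retention would raise the dim peak, but merging the peaks would take most of it staying behind.

Could digitonin also empty healthy mitochondria? Their membranes are cholesterol-poor, so this brief exposure should largely spare them, as bright untreated cells would confirm.

Then I ask what else differs from the controls. Apoptotic cells detach and break more readily, so handling losses won't cancel. Losing half of them would turn a 50:50 split into 33:67. I'd pool the medium with the trypsinized cells and keep shrunken cells inside the scatter gate, although this affects the peaks' areas more than their positions.

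I expect two peaks of roughly equal area. Cells that released nothing should sit near the untreated peak, while cells that released Smac should be much dimmer because it has washed out. That dim peak will probably lie somewhat above the secondary-only control, which lacks both residual Smac signal and nonspecific primary binding.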